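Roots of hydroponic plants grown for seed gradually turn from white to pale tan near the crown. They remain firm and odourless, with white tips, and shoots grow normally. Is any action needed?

No action is needed. Pale tan colouring near the crown is normal as roots age, because the oldest tissue develops protective outer layers and picks up some stain from the nutrient solution, particularly from iron. It shows more in plants grown for seed simply because they stay in the system longer. Firm roots, white tips, no smell and normal shoots together indicate a healthy root system.

Carry on with your usual routine. For most species, that means keeping the solution well aerated, at about 18 to 22 °C and pH 5.5 to 6.5, and replacing it every week or two. Keep light out of the reservoir and leave the crown a few centimetres above the liquid. There is no reason to trim the roots or add peroxide, since both can damage healthy tissue.

Expect the colour to spread and deepen somewhat during flowering and seed fill. Many annuals also make fewer new roots at this stage, and their lower leaves yellow as nutrients move into the seed. Water use will fall as the plants ripen, so top up according to demand.

A quick look at each solution change is enough. You would only need to step in if the roots became soft or slimy, smelled bad or shed their outer layer when gently pulled.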